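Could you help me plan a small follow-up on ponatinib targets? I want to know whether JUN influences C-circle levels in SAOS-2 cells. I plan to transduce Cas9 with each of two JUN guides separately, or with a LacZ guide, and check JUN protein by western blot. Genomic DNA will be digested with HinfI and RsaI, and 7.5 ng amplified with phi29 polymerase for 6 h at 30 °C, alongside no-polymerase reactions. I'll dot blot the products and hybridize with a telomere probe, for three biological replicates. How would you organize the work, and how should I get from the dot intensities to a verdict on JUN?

Let's start with what the assay needs. It was developed on human ALT cells and relies on partly single-stranded telomeric circles that prime their own amplification and survive HinfI and RsaI. SAOS-2 is a classic ALT line with abundant C-circles, so we have the right material, and 7.5 ng is a sensible input.

Could the guides themselves move the signal? DNA damage can alter C-circles, and the LacZ guide doesn't cut, so it cannot control for that. But to fool us, two unrelated guides would need similar, lasting side effects. A shared off-target is unlikely, and the response to a few breaks should largely have passed after a week or two. We also need to avoid saturation, which could flatten a real difference, but a control dilution series will reveal that.

We'll run three independent transductions, each with all three guides, select pools, and harvest at matched density roughly 10 to 14 days later, taking protein and DNA together. We confirm JUN loss, extract gently, and quantify the digested DNA by fluorescence. Each replicate goes on one membrane with its no-polymerase partners, an ALT-negative sample and a LacZ series of about 2 to 15 ng. We blot without denaturing and use a labelled (CCCTAA)n probe, because the product is the G-rich strand.

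For the verdict, we subtract local background and each sample's no-polymerase signal, check that we are in the linear range, and divide by the matched LacZ value. We then compare each guide with LacZ using the log ratios and their confidence intervals. If both guides deplete JUN and consistently shift the signal the same way, JUN influences C-circle levels, with a decrease meaning that it supports them. Good depletion with ratios tightly around one argues against a substantial role. If equally effective guides disagree, we need a third guide or a rescue.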